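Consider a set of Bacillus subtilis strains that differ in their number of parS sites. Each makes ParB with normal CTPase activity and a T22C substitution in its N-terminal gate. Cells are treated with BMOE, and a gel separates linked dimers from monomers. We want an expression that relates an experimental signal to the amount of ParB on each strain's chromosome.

Let L be the fraction of ParB on DNA, p and q the closed fractions on and off DNA, and e the cross-linking efficiency. Then dimer fraction = e[Lp + (1 − L)q]. This tracks L usefully only if p greatly exceeds q. Normally both are small, presumably because hydrolysis reopens loaded clamps, so even full loading reads near background. E78Q raises both, because closure then largely occurs without parS. We therefore need a signal independent of gate state. Keep hydrolysis intact, measure anti-ParB ChIP-qPCR recovery relative to input at and around each parS site, and subtract the recovery in a parS-free strain.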